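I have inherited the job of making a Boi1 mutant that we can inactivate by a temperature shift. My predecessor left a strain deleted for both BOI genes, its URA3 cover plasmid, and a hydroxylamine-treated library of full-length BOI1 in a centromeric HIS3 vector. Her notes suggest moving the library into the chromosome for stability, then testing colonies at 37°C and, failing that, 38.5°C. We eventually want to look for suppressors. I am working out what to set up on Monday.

I should leave the library on its plasmid and make 35°C my deciding plate. Her scheme assumes that more heat always means a worse defect, but full-length boi1 mutants can be stalled at 35°C and growing at 37°C. I would pass them over as healthy, with no assurance that 38.5°C would expose them. The likely story is that heat boosts PI(4,5)P2, which helps a feeble PH domain hold the membrane. Partial rescue by extra Mss4 kinase fits that idea without proving it.

Integration is also a poor bet, as it has failed to deliver these alleles. The plasmid may provide a little extra expression that they need.

First I will transform the library and evict the cover plasmid on 5-FOA at 26°C. Meanwhile I will log the real temperature of each shelf, since I cannot trust a dial over a two-degree gap.

Next I will print replicas for 26°C, 35°C and 37°C, plus 33°C if there is room. I should expect only a handful of hits from many thousands of colonies. Two days later I will pick anything healthy at 26°C that fails on a warmer plate, however good it looks at 37°C.

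Each pick then gets a dilution series next to the parent at every temperature. That fixes its restrictive condition and tells me whether the recovery, known from just one background, occurs in ours.

After that I will test rescue by wild-type BOI1, sequence, and remake each mutation in a clean centromeric vector. Should I keep hitting the same aromatic PH residues, I can randomize those codons. If I later trim the protein to its PH domain, I must redo the temperature series.

Finally, I will select suppressors at the temperature I verified, trying high-copy CDC42 as a positive control. Empty vector goes in every batch, because a shelf creeping toward 37°C could hand me a plate of false suppressors.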